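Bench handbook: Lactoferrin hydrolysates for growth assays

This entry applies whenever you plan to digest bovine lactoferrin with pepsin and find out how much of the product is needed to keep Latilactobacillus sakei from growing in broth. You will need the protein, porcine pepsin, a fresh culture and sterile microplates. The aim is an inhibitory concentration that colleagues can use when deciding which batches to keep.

An inhibitory concentration reflects everything done to the sample, including how the pepsin was stopped. Against one L. sakei strain, and possibly others, stopping at 80 °C for 15 min gives about a twentieth of the potency obtained by raising the pH.

1. Digest 5% (w/v) lactoferrin for 4 h at pH 3.0 and 37 °C, using pepsin at 3% of the protein mass. Fixed conditions keep batches comparable.
2. Slowly add 1 M NaOH to pH 8.0, and do not heat. This is the critical step, because it inactivates pepsin and gives the more potent digest.
3. Record the final volume, because the base dilutes the protein.
4. Make a matching enzyme and salt blank, because the stop adds salt that must be ruled out as the inhibitor.
5. Assay twofold dilutions of the whole digest, because size fractions can be much less active.
6. Remake any heated batch that was rejected, because it may have been underrated. Keep or discard it on the result from the pH-stopped replacement.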